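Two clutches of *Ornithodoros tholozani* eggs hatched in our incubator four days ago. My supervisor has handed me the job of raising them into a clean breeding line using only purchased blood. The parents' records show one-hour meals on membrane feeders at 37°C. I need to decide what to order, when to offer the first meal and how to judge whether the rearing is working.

Copying the parents' routine would probably leave the hatchlings hungry, because this stage does not readily take blood across a membrane. What gets them fed is overnight immersion. Drowning sounds likely, but I should budget for losing only around one in ten or fewer.

They must first reach 14–32 days old, so they have at least ten more days in darkness at 25°C and 80% relative humidity. I will order heparinized bovine blood that tests negative for *Borrelia* by PCR, timed to be under a week old at use.

On the evening itself, I will drop five larvae into 100 µL per conical microcentrifuge tube and leave them in a 35°C water bath. The next day's work is to remove the blood, do three phosphate-buffered saline washes, blot the larvae and return the engorged ones to the incubator in individual breathable tubes. The others get another chance seven days later.

Since immersion time has not been optimized, I will start small and log it. I will score feeding and deaths against all larvae immersed, and moults against those that fed.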